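Seeing half-sized bands on a native gel, a hasty reader would discard a batch of DSSO-cross-linked protein as broken. Yet a loosely joined complex can be whole in solution and part only during electrophoresis, possibly because the reagent weakens an interface. Size-exclusion chromatography provides an independent view.

Similarly, weak CD11b staining suggests that macrophages carry little of this surface marker. But lengthy, warm detachment with Accutase lowers the signal, probably by cutting the protein, as comparison with an enzyme-free harvest can reveal. The mechanisms differ, but in both cases the procedure takes something away and the sample gets the blame.

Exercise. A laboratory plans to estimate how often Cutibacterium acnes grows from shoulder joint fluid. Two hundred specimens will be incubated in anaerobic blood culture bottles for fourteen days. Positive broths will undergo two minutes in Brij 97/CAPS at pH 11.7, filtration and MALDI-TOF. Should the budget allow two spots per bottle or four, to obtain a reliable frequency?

Solution. Every replicate lies downstream of one destructive step, and repetition cannot correct a loss that all replicates share. The buffer and filter stand where the gel and enzyme stood, and subculture supplies the independent view. If the bacteria are lost, four spots will underestimate their frequency just as two do.

In blood cultures, this preparation can prevent identification of C. acnes, although its wall is thick, and often of Neisseria meningitidis. Lysis and subsequent loss during filtering are the reported cause. Results elsewhere are mixed, and joint fluid needs its own check. Before fixing the budget, seed bottles containing joint fluid with each target species, with Escherichia coli as a positive control, and compare direct results with colony results. Keep duplicate spots, and spend the savings on anaerobic subculture of untreated broth from every positive bottle. Calculate the frequency from those colonies.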